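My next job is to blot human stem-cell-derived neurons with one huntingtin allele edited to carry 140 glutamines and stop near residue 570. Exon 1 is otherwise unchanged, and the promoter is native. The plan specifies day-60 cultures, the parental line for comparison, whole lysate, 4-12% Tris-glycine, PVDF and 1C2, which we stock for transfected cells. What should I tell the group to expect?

Genetic background is the obvious objection to comparing two lines, but using the parental line answers that.

I'm less comfortable that our detection method earned its reputation on abundant protein. Plenty of target can conceal poor recognition or retention, and a differently processed product may behave differently again. Here I'm going from transfected cells to a single native allele whose product may be shorter than it encodes. I could see nothing and wrongly report that editing silenced it.

What I know comes from knock-in mouse brain. There, an allele of this length gives an exon 1-sized band, which 1C2 can miss despite all those glutamines. Hidden epitopes might explain it, but that is unproven. mEM48 detects both the soluble fragment and aggregates, and nitrocellulose is safer because PVDF can lose the fragment. Laboratories don't all agree, and human neurons may differ, so I need to test this.

I'll sonicate in RIPA with protease inhibitors, transfer duplicate lanes and their stacking regions to nitrocellulose, and compare 1C2 with mEM48 at a starting dilution of 1:50. Each set gets parental lysate and a repeat-matched exon 1 control, since the same fragment can run near 100 kDa on Tris-acetate. For our gel, I'll tentatively predict an mEM48 band near 50 kDa, level with the control and absent from the parental lane.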